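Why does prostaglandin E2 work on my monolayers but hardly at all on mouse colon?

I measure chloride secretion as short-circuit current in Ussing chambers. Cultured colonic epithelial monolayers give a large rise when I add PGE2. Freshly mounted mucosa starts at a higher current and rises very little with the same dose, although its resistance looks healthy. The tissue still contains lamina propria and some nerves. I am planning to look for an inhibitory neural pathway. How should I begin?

Begin with the tissue's own prostaglandins. Cells in the lamina propria make PGE2, and dissection stimulates its release. Your mucosa may already be near the top of its response, whereas the monolayers lack those neighbors. Blocking nerves would leave that possibility unresolved.

Prepare adjacent pieces from each animal. Keep one in the cyclooxygenase inhibitor indomethacin from dissection onward, and keep the other in vehicle for the same time. Once the currents settle, add your original PGE2 dose to the serosal side. Added PGE2 bypasses the blocked enzyme and can still reach its receptors.

Calculate the current at a fixed time after addition minus the current just before, then compare the paired pieces directly. A lower baseline together with a restored rise supports saturation by endogenous prostaglandins. Adjust the pretreatment time until recovery stops improving.

How much prostaglandin accumulates depends on handling and washing, so check this in your own setup. If the response stays small, consider incomplete inhibition, poor access, neural input and differences acquired in culture.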